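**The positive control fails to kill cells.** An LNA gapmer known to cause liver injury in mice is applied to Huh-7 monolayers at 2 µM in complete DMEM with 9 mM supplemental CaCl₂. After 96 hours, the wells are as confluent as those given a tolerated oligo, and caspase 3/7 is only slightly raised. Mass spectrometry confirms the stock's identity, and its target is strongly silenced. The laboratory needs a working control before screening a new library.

Most people first add more oligo or try a transfection reagent. Strong silencing shows that delivery already works, however. The likelier obstacle is glucose, which lets these cells make ATP glycolytically and survive mitochondrial harm.

**Remedy.** Remake the dosing medium from a glucose-free base with 10 mM galactose, keeping 10% FBS and the 9 mM calcium supplement. This pushes the cells onto oxidative phosphorylation. Low-glucose DMEM is not a substitute.

Apply both control oligos in a series ending near 3 µM, with parallel glucose wells. Test exposures of two to five days. Express background-corrected viability and caspase signals as ratios to oligo-free cultures sharing the same sugar and calcium.

**Verification.** Look for much clearer, concentration-dependent death and caspase activation with the toxic oligo in galactose, while untreated and tolerated-oligo wells stay healthy. Only then choose the exposure time and thresholds for screening. Support for this fix comes from very few gapmers, so confirm it with several whose animal outcomes you know.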